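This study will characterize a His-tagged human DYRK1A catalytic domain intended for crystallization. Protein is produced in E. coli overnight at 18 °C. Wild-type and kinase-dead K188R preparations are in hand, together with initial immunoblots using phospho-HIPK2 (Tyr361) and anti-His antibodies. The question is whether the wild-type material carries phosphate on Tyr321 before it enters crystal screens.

**Rationale.** The assignment will depend chiefly on a Y321F control. K188R removes autophosphorylation throughout the protein and therefore cannot distinguish among residues. Moreover, the HIPK2 antibody can detect bacterially expressed Y321F, probably by binding other phosphotyrosines. The evidence is qualitative and leaves the off-site fraction in wild type unknown. Epitope resemblance, earlier publications and agreement between replicates will not count as validation.

**Samples.** We will prepare wild type, K188R and Y321F afresh with one strain and one induction protocol, and run them on shared gels.

**Detection.** Matched membranes will receive the HIPK2 antibody, other candidates, a general phosphotyrosine antibody and anti-His. Products marketed for DYRK1A will face the same test, as they may detect it poorly.

**Quantification.** For each phospho-antibody, the normalized signal will be (P − B) / T, where P is the sample's phospho-signal, B is that of equally loaded K188R, and T is the sample's His signal. No ratio will be computed when T approaches background.

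**Decision rules.**

1. An antibody that detects Y321F will be classed as not site-specific. We will derive no occupancy from the difference between wild type and Y321F, since the mutation can also affect catalysis.
2. An antibody that detects wild type but not Y321F will be accepted for this construct and host, provided Y321F still autophosphorylates elsewhere.
3. If Y321F shows no autophosphorylation at all, the control will be considered uninformative.
4. If no antibody is accepted, we will digest the wild-type protein and use tandem mass spectrometry, requiring fragment ions that localize the phosphate to Tyr321.

**Reporting.** Until then, the blots will be described as showing tyrosine autophosphorylation and folding into an active form. We will identify the antibody and say that the residue was not determined. Tyr321 autophosphorylation is independently established, and that work will be cited apart from our own observations.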